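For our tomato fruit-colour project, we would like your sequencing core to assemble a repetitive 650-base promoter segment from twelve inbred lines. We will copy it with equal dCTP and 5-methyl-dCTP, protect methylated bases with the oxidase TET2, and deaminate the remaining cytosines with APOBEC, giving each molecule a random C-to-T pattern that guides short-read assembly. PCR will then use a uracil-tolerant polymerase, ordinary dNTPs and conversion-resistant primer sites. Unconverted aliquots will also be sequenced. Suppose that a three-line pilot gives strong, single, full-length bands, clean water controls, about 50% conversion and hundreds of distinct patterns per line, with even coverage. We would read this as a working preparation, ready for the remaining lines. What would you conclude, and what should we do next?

What I need from this preparation is a collection of full-length molecules, each carrying a different, stable pattern. I should see whether a failed preparation could produce the same pilot results.

Half conversion alone would be weak evidence, since a mixture of fully converted and untouched molecules could give that average. It would not give hundreds of distinct patterns, though. Sequencing errors could make a few founders look like many, but those would be near-identical families, quite unlike molecules differing at about half their cytosines.

Could I be seeing the tomato's own methylation? I know plants methylate cytosines in all sequence contexts, and a repetitive promoter is a plausible target. However, copying does not transfer those marks. The new strands take their methylcytosines from the nucleotide mixture, and the original genomic strands should be a small minority after amplification.

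Incomplete TET2 protection or incomplete deamination could be hiding behind the 50% figure. That would matter if I were measuring methylation, but here I only need varied marks, whichever step supplies them. Once ordinary PCR has copied uracil as thymine, the patterns are fixed. I might also worry that oxidised bases or uracil stall the polymerase, but strong full-length products with that much diversity and even coverage argue against a serious bottleneck.

The repeats could encourage slippage or template switching. Frequent switching between different repeat copies should generally change the length, giving a smear or extra bands, and the pilot shows neither. Occasional switching at the matching position matters little in an inbred line, where the underlying sequence should be the same. Clean water controls argue against reagent contamination. Finally, genuine C-to-T differences between lines could be confused with conversions, but they would appear in every molecule, and the unconverted aliquots provide a direct check.

None of these alternatives explains the observations in a way that would spoil the assembly. I am quite confident that the preparation works, and I would process the remaining nine lines unchanged and assemble all twelve as planned.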